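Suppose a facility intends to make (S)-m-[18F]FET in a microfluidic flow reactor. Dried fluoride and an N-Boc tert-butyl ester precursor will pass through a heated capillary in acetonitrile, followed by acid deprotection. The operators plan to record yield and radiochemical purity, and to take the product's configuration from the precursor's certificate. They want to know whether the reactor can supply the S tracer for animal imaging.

**1. Why is the certificate insufficient?**

It describes the material before heating. In manual labeling at 85 °C, this type of precursor loses about 20 points of enantiomeric excess (ee) with hydroxide elution, probably because base removes the alpha proton. The loss in a flow reactor may differ, so the operators need to measure it.

**2. Would eluting the fluoride with tosylate solve the problem?**

It would probably help without curing it. Tetrabutylammonium tosylate in methanol, used on a water-rinsed carbonate QMA cartridge, roughly halves the loss in manual work. Although the salt is nearly neutral, its aqueous solution leaves that cartridge near pH 9.

**3. What should the facility do?**

An N-trityl tert-butyl precursor is the best bet. It gives essentially one enantiomer of [18F]FET, though differences besides protection may contribute. If Boc is unavoidable, the operators should use tosylate. In either case, they should resolve a racemic standard by chiral HPLC and calculate ee = 100 × (S − R)/(S + R) for precursor and reactor output. They should approve the route on the product's measured ee.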